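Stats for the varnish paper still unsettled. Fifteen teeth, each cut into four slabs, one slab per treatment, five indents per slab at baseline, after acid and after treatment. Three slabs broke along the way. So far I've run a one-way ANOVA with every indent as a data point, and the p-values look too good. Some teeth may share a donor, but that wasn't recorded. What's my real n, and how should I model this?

Your real n is 15 teeth, with treatments compared within each tooth across 57 slabs. Indents are repeat readings, so counting them as independent makes the p-values too small.

Average the five indents per slab at each stage, then fit a linear mixed model with final hardness as the outcome, treatment and post-acid hardness as fixed effects, and tooth as a random intercept. In R, with lmerTest, that is lmer(final ~ treatment + acid + (1 | tooth)). Use emmeans for Tukey comparisons, or Dunnett if you only compare against the control, and report differences with 95% confidence intervals. Check the residuals, and log-transform if their spread grows with hardness.

Keep the teeth with broken slabs, since the model handles gaps, but state which groups lost them and whether breakage could be related to treatment. As a cross-check, run a repeated-measures ANOVA on the complete teeth. Percentage hardness recovery makes a familiar secondary outcome, though it gets noisy where the acid caused little softening.

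Shared donors are a minor concern because each tooth serves as its own control. Say that donor identity was not recorded, and log it next time. If the differences now lose significance, the intervals will show how large an effect remains plausible, and the within-tooth variance will size a follow-up.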